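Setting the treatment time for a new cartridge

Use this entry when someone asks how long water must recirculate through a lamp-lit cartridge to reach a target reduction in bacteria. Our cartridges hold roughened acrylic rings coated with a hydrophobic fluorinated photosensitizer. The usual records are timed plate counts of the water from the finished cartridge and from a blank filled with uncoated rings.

1. Test both cartridges lit and dark, in triplicate. The coating can nearly abolish adhesion, so subtracting the blank can understate killing and inflate treatment time.
2. Calculate L = log10(initial count / final count), because independent losses add in logs.
3. Take [L(coated, lit) − L(coated, dark)] − [L(blank, lit) − L(blank, dark)], which compares each surface with itself.
4. Divide by run time, then divide the target log reduction by that rate, provided the decline is log-linear.
5. Remeasure the coated dark loss for new organisms or fouled rings, because evidence for reduced adhesion is narrow.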